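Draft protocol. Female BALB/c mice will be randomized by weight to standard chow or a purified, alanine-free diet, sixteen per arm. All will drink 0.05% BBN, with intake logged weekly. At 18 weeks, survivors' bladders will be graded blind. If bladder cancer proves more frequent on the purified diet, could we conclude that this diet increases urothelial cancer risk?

Comments. Overall risk is being inferred from a count at one location. Whenever a treatment can change where disease appears, a local rise may accompany an overall fall. Here the chow group would look misleadingly healthy, and a possibly protective diet would be called harmful.

On chow, most BALB/c females, approaching 90% of those evaluable, develop renal pelvic or ureteral carcinoma, the likeliest cause of their frequent early deaths. Few develop bladder cancer. Limited evidence indicates that this purified diet suppresses upper tract tumors while bladder cancer persists and may increase. The reason is unknown. Amend the draft accordingly.

1. Monitor weight from the first month and finish near week 17.
2. Section both renal pelves, both whole ureters and the bladder, including from early deaths.
3. Report each site, and unexamined losses, by arm.
4. Attribute differences to the whole diet, since much more than alanine changes.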